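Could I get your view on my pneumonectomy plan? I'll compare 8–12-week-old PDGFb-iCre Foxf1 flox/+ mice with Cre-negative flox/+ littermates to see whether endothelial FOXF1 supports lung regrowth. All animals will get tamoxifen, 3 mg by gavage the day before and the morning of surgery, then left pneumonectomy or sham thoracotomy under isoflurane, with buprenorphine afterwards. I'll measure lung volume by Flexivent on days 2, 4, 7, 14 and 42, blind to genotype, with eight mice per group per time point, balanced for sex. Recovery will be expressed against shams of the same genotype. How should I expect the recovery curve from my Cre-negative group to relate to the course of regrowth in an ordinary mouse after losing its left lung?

Your Cre-negative mice should have normal FOXF1 function, so any departure from ordinary regrowth would come mainly from their treatment. Tamoxifen is the strongest candidate. Each dose is roughly 120–150 mg/kg, and active metabolites will persist into the first week, when proliferation peaks. Oestrogen signalling influences alveolar maintenance, particularly in females, and tamoxifen can reduce appetite. Shams would not cancel an effect specific to regrowth, because they are not regrowing. However, the main drivers are stretch of the remaining lobes and increased blood flow, both of which remain. To reshape a curve sampled at your intervals, tamoxifen would have to delay that strong response by several days. A smaller early shift seems likelier.

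The gavage vehicle, presumably oil, could inflame the remaining lung if aspirated around surgery. Mice do not vomit, though, so this should be an occasional dosing or reflux accident, recognisable at necropsy, with little effect on the group. Isoflurane and buprenorphine briefly depress breathing and feeding, but ordinary pneumonectomy time courses also include anaesthesia and analgesia.

I would expect your Cre-negative curve to follow the usual course reasonably closely. As rough estimates, surgery removes a third of lung volume, a clear deficit remains on days 2–4, much of it is recovered by day 7, and volume approaches sham values at two to three weeks, with a plateau by day 42. Early Flexivent gains will partly reflect expansion of existing tissue, so they do not by themselves demonstrate new alveoli. These littermates are a suitable reference because they share the mutants' tamoxifen exposure. You would need a vehicle-only pneumonectomy group only to claim that their timing is identical to that of untreated mice.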